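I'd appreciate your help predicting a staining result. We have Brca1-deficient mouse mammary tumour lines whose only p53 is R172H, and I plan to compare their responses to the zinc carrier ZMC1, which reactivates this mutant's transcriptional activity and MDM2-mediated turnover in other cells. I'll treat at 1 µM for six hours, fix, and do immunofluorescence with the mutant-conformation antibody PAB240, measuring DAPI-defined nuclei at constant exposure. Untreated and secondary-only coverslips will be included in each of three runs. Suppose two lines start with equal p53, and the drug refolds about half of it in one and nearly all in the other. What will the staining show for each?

Nuclear PAB240 staining should fall to roughly half its untreated intensity in the first line, and close to the secondary-only background in the second. Untreated nuclei should be similarly bright in both.

PAB240 recognises an epitope that is exposed in misfolded p53 and buried in the properly folded DNA-binding domain. The background-subtracted signal therefore follows the amount of protein still in the mutant conformation. Use formaldehyde fixation, since denaturing fixatives can expose that epitope, and set the exposure so that untreated nuclei are not saturated.

You might wonder whether restored MDM2-mediated turnover would blur the comparison, since six hours is long enough to lose a good deal of p53. However, degrading refolded molecules removes protein that PAB240 already cannot see. If MDM2 also clears some of the remaining misfolded protein, the first line could dip somewhat below half, but that is unlikely to erase the distinction. Normalise each line to its own untreated coverslips in each run, and expect a partial loss in one and a nearly complete loss in the other.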